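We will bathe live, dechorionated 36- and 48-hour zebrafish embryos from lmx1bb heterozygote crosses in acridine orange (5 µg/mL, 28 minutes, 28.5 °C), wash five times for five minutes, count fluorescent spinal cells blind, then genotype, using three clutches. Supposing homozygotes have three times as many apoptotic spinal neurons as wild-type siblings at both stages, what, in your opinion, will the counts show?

Acridine orange is a membrane-permeant weak base that binds nucleic acids and accumulates in acidic compartments. In live embryos, apoptotic cells and their engulfed remains appear as bright puncta against dimmer healthy tissue, so the count reflects corpses present at the time of staining.

Poor access to the spinal cord could hide that signal. To erase a threefold difference, however, labelling would have to fail almost completely or be much worse in mutants. At 36 and 48 hours the trunk is thin, the chorion has been removed, and about half an hour at 5 µg/mL is an ordinary exposure for labelling dying cells in the nervous system. The washes lower diffuse background while corpses retain dye. Missing the same fraction in each genotype would reduce the counts but preserve their ratio.

Other puncta, particularly dying skin cells over the cord, could dilute the difference. A background equal to the true wild-type count would turn threefold into twofold, but focusing within the cord should keep it well below that. Normal Rohon-Beard neuron death is already part of the wild-type baseline. If there were no mutant excess, both genotypes would show similar, modest counts including those dorsal cells, whereas failed staining would leave even that baseline missing.

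The counts should show clearly more fluorescent spinal cells in homozygotes than in wild-type siblings at both stages, roughly threefold, or somewhat less if non-neuronal puncta are included. The protocol is suitable as planned.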